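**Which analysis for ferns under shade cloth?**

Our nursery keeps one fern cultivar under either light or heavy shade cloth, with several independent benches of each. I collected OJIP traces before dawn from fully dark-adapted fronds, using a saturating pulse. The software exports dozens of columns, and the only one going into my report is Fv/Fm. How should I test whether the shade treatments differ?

**Best answer**

Most people would average Fv/Fm by bench and run a t-test, and that is right here. Check the usual test assumptions and give the difference with its confidence interval.

Shade comparisons need extra care when you report fluxes per reaction centre, such as ABS/RC. Those come from the initial slope, which is flattened by excitation moving between photosystem II units, and shading can change how much moves.

You are reporting only Fv/Fm, which uses the starting and maximum fluorescence. The slope never enters it, so use your values as exported.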